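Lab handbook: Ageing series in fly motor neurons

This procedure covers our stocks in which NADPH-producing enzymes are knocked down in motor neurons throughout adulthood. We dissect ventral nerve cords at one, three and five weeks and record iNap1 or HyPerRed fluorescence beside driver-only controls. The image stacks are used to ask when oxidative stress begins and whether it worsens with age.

1. Compare every genotype at every age with sensorless tissue, because chronic redox disruption may extinguish even a peroxide sensor while controls fade less.

2. Permeabilize spare cords and confirm that peroxide brightens HyPerRed and that NADPH restores iNap1 after oxidation. Evidence on when sensors fail is scant, so test each time.

3. Analyze only ages where all groups pass. Count dark cords as unmeasurable, since low values would falsely imply low concentrations.

4. Stain old cords for 4-hydroxynonenal relative to N-cadherin, because this damage marker needs no working sensor.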